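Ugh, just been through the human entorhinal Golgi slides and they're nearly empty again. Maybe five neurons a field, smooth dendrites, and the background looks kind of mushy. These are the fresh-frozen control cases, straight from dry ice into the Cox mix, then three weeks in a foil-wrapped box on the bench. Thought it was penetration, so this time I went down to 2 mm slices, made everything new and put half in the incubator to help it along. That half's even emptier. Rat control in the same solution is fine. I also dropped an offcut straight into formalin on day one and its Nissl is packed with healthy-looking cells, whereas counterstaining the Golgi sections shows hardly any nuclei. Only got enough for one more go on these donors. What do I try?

I'd run the whole impregnation in an ice-water bath. Most likely, freeze-thaw has ruptured the cells and they're digesting themselves faster than the mix can fix them, even at room temperature. That fits the lost nuclei, the worse result with warmth and the healthy formalin offcut, which also shows the donors started out usable.

Put barely thawed, unfixed 2 to 3 mm slices straight into chilled Cox. Keep the sealed jar dark and the ice topped up, or use a 4°C fridge as second best. Change to fresh, chilled solution after a day and then weekly. Allow about 30 days, because cold slows filling and spines and branches appear later than somata. Expect more neurons and spines, though distal dendrites may fill less fully.

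The gain in entorhinal cortex is uncertain, so rehearse on spare frozen human cortex, comparing ice with the bench. As a backup, fix other pieces in cold 4% paraformaldehyde or buffered formalin for 4, 24 and 48 hours, rinse in buffer and then distilled water, and impregnate for two to three weeks at room temperature. Prefixation can reduce neuronal staining and bring up glia. Counterstain sections after a week. If nuclei survive on ice and vanish on the bench, you have your cause. If nuclei survive but dendrites are still poorly filled at the end, impregnate for longer.

Commit the donors only once the pilot works, and keep part of each in formalin for Golgi-Kopsch (3% dichromate for about five days, then 0.75% silver nitrate for two). You can try that fallback now on any leftover offcut. Freezing may still have cost you some spines.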